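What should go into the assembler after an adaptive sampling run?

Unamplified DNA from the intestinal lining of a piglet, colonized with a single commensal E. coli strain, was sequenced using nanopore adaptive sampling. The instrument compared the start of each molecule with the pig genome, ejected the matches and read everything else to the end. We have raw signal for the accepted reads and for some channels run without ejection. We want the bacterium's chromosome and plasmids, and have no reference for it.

Start from how a molecule gets accepted. Let B be the bacterial bases offered to the pores, H the pig bases, and e the fraction of pig material that goes unrecognized because it is repetitive, missing from the reference or poorly read. The bacterial share of accepted data is approximately

B / (B + eH).

When H dwarfs B, even a small e lets pig DNA dominate. Ejection therefore has the same weakness as subtracting host reads afterwards. Depth is overstated, and surviving tandem repeats can collapse into plasmid-like circles or tangle the graph.

We need a property that bacterial molecules positively possess. The Dam enzyme of E. coli methylates adenine within a four-base site, and mammals lack it. A read of length L contains about L/4⁴ = L/256 sites, so a 5 kb read offers about twenty tests of its origin. These sites can be found and called in the read itself. Dcm cytosine calls are less suitable, because basecalling errors can make them unreliable without a reference.

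The procedure follows from this.

1. Basecall with a 6-methyladenine model matched to the flow cell, retaining the MM and ML tags.
2. Align to the fullest pig genome, including mitochondria. Reserve pig reads from the channels without ejection as negative controls.
3. On each unaligned or control read, count Dam sites with methylation probability above 0.8 as m and below 0.2 as u. Its score is s = m / (m + u).
4. Initially require m + u ≥ 3 and s ≥ 0.5. Plot both groups, and move the cutoff into the valley below the methylated peak, where controls almost never pass.
5. Calculate depth as selected bases divided by expected genome size. Only then subsample, if necessary, and assemble.
6. Confirm a simple graph, a dam gene, and methylated plasmids that do not match pig repeats.

Since site counts fall with length, seek missing small plasmids among rejected reads and by PCR. The thresholds are unvalidated and the evidence is narrow, so also assemble all unaligned reads and a size-matched random subset for comparison.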